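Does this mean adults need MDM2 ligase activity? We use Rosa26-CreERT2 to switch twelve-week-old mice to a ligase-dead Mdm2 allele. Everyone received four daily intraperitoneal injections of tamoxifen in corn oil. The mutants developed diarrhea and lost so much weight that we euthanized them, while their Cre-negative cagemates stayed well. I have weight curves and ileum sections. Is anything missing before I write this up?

Most people would add more injected controls, but those cannot reveal injury that needs both mutation and procedure. With p53 primed, intraperitoneal tamoxifen in oil can severely damage the gut, making a survivable genotype look lethal.

With protocol approval, repeat your doses subcutaneously in a few mutants and Cre-positive wild-type littermates. Weigh daily and examine the gut on days 5 and 10. Confirm comparable switching by allele-specific PCR and p53 staining. If equally recombined mutants stay well, delivery contributed to the deaths. The evidence is limited to one allele, so pilot first.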